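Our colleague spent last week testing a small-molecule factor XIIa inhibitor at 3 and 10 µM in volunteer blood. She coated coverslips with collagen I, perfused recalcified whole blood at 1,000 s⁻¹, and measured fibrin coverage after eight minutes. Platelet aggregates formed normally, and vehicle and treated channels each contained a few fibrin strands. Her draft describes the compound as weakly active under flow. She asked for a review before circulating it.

Repeat the experiment with collagen plus immobilised tissue factor (TF) as the primary test surface. Your vehicle channels made so little fibrin that even complete XIIa blockade could have removed very little. Leaving TF out seems logical from the cascade diagram, but in brief arterial perfusions, fibrin formed on TF can still rely partly on XIIa. Blockade can therefore remove more there in absolute terms.

Prepare each coverslip with two 2 µL spots of 50 µg/mL fibrillar collagen I. Rinse after one hour, apply roughly 500 pM TF to the downstream spot, and block.

Establish that the surface responds in your hands, because support is limited and not every laboratory sees this. Vary TF with vehicle and corn trypsin inhibitor (CTI), seeking vehicle fibrin growth mainly in the last four minutes. Higher TF shortens onset. Should CTI have no effect, change the TF coating before assessing your molecule.

For every volunteer, run vehicle, both compound concentrations, 40 µg/mL CTI added at the draw, 1 µM inactivated factor VIIa, and CTI with inactivated VIIa. Recalcify at the inlet using one volume of buffer containing 63 mM CaCl₂ and 32 mM MgCl₂ per ten volumes of blood. Keep your shear and duration.

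Photograph platelets and fibrin at two-minute intervals, count only signal brighter than platelet-bound fibrinogen, and log fibrin onset. Confirm that TF hastens fibrin formation, inactivated VIIa reduces it, and the two blockers achieve more together than separately.

Subtract treated from vehicle coverage for each volunteer and spot. Then subtract the collagen difference from the collagen/TF difference. Include the baselines, which may account for part of that contrast, and give no percentage where vehicle is close to background.

If fibrin falls on TF, do not call it off-target on that basis alone. Hold the draft until these runs are finished, and confine its conclusion to the shear and coating tested.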